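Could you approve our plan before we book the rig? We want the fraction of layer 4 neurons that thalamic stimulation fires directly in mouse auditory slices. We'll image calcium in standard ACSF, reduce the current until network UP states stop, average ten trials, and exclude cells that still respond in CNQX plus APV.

Most reviewers would ask about antidromic firing, but your blockers cover that. My concern is that the test strength is set by whatever responds most easily, which leaves less sensitive responders at baseline. A stain validated on bright tumour cells, for example, misses most of the dim ones in blood.

Your easy responder is the network, so your fraction is likely to come out too low. Although few slices have been examined, UP states often need less current than short-latency spikes, probably because a few excitable deep cells ignite them. Turning the current down silences direct targets as well.

Keep a current that evokes UP states on consecutive trials, and suppress them with ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. Count cells in that solution, after checking that the bursts have vanished while the early field potential has kept its size.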